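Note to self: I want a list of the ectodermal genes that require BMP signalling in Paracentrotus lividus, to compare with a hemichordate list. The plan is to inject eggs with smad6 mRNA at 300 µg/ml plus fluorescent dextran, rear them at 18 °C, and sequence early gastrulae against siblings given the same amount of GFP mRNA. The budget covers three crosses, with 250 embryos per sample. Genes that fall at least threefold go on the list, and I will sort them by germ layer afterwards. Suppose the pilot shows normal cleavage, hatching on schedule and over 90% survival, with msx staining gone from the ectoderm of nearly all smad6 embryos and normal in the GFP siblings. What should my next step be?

Normal cleavage, timely hatching and high survival argue against general toxicity or an early delay. Injection, dextran and a load of foreign RNA can each disturb expression, but similarly injected GFP siblings account for those effects. Three crosses with 250 embryos per sample are reasonable for finding threefold changes, provided you compare within crosses.

Whole embryos will dilute an ectodermal decrease when a gene is also expressed elsewhere. That makes your list conservative, which is worth remembering in the hemichordate comparison, but it does not call for a different design.

That leaves the Smad6 protein itself. It preferentially inhibits BMP signalling, but inhibitory Smads act on machinery shared across related pathways, and an overexpressed one may also dampen Nodal signalling. Whether your dose does so is unknown from this pilot.

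Does the loss of msx settle it? In this embryo, Nodal specifies ventral ectoderm and switches on bmp2/4 there. The BMP protein then acts on the dorsal side to induce genes such as msx. Blocking BMP removes msx, but so does blocking Nodal upstream. Both kinds of embryo would be expected to cleave, hatch and survive, so every observation you have fits either explanation.

The resulting lists would be quite different, though. If Nodal is inhibited, ventral genes will fall alongside the true BMP-dependent genes. Sorting by germ layer will not remove them, because they are ectodermal too, and you could mistake them for an evolutionary difference from hemichordates. A Nodal target such as goosecoid separates the two cases, since it should persist when only BMP signalling is lost.

Your next step is to stain smad6 and GFP early gastrulae for goosecoid, using the pilot dose and developing both in parallel. If staining remains strong, sequence the three crosses as planned. If it fades, hold the sequencing until you have a dose that removes msx while sparing goosecoid. I think your present dose is more likely than not to pass, but I am quite sure that msx alone cannot tell you.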